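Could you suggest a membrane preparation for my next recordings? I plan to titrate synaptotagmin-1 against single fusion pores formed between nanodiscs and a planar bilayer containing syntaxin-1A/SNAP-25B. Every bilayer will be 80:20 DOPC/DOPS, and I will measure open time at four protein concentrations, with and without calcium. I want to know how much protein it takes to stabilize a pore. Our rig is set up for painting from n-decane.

Paint them as usual. Painting becomes a problem when a study needs saturated DPPS, which, going by bench experience, does not dissolve in decane. Chain-packing comparisons then call for drying the lipids over the aperture from water. Your phosphatidylserine is DOPS, and both it and DOPC are unsaturated and dissolve in decane. You are also varying protein concentration in a single membrane composition, so DOPS is not standing in for another lipid. Dissolve your 80:20 mixture in decane, paint the aperture, deliver the t-SNAREs in your normal way and run the four concentrations.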